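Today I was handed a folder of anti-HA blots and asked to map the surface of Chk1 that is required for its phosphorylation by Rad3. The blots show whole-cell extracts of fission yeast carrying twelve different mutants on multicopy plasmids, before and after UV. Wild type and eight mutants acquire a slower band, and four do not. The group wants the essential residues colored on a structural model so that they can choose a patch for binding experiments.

The usual move would be to color the four nonshifters as essential, but that treats an invisible shift as zero phosphorylation. Little of the Chk1 made from multicopy plasmids shifts to begin with, so a partial defect could look total, however good the wild-type lane is. I could send everyone after the wrong patch.

I'll accept the eight positives and leave the four gray. For those, plus wild type, S345A and vector, I need untreated and irradiated extracts made with phosphatase inhibitors. I'll pull down the tagged protein from 10 mg of each, then blot equal portions for phospho-S345 and HA.

If an induced phospho-band repeats, however weakly, that substitution hasn't abolished phosphorylation. I'll color a residue only if the band is missing with recovery near wild type, a responding wild type and clean negative controls. Poorly recovered mutants stay gray, and my legend will read "no detectable S345 phosphorylation."

I don't know how much sensitivity this buys, so I'll also check UV survival. A resistant mutant with a blank lane would make me doubt my detection limit.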